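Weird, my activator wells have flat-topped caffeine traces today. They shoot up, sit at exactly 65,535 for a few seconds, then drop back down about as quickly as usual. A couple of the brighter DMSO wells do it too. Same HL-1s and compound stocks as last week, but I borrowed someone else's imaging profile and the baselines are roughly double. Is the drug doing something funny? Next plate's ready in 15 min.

That's detector saturation: 65,535 is the 16-bit maximum. The borrowed profile probably uses more exposure, gain or illumination, so your brightest wells clip, including DMSO.

Reload last week's profile, or halve the exposure, and check that binning and frame rate match your usual settings. Test caffeine on a spare activator well, aiming for a peak around 40,000 to 45,000. If you finish with ionomycin, leave room for that too. With no spare well, set baselines at or slightly below last week's, then keep the settings fixed across the plate.

The clipped peaks can't be recovered, so repeat those comparisons for amplitude and decay half-time. Simply dropping the saturated wells would remove your biggest responses and underestimate the activators.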